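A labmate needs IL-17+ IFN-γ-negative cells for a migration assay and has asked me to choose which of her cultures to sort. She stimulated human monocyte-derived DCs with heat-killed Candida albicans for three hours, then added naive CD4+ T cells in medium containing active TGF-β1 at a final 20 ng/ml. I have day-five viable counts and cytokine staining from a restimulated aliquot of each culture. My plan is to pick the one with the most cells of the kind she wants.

Could the early T cell addition spoil this choice? It causes trouble when T cells depend on the DCs for active TGF-β, which takes many hours to appear after dectin-1 stimulation, and so drift toward IFN-γ co-production. Here the medium supplied active TGF-β1 from the moment they went in. There was no such gap, and I need no extra priming comparison.

I will gate live CD4+ singlets, multiply the IL-17+ IFN-γ-negative frequency by each culture's viable CD4+ count, and recommend the culture with the highest yield.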